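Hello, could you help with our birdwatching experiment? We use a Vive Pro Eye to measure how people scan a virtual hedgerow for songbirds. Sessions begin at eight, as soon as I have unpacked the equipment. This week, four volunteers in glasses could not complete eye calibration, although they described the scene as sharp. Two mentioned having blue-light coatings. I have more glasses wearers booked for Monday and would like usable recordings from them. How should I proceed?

Check the fitting before blaming coatings. Glasses can trap the headset's bottom rubber flaps against its lenses, hiding the infrared illuminators even when the scene looks sharp.

On Monday, switch on early enough that neither headset nor glasses mist up. Fold the flaps downward whenever you fit someone, check that they haven't sprung back, and calibrate with glasses on. After a failure, recheck both causes and retry, then try their own contacts.

This generally works, though it hasn't been formally tested, so rebook your four and see. Validate against known targets, because glasses still worsen accuracy and precision.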